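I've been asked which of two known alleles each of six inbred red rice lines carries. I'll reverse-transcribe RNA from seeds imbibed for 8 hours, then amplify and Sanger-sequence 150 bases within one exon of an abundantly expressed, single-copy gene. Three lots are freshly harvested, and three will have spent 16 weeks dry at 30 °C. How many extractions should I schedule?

Genomic DNA carryover is the obvious worry, but within one exon it would give me the same allele.

I do notice that the lots arrive with different pasts, which a shared soak needn't cancel. Afterripening like this can lower red rice's RNA Integrity Number from 8–9 to 6–7. That matters when samples face a quality cutoff or when transcript amounts are compared.

I'm doing neither. My stored lots may well score lower, but moderately fragmented RNA will still supply plenty of so short and abundant a target, and breakage can't turn one inherited allele into the other.

I'll schedule our usual two independent extractions per line, twelve altogether, include a no-template control, and read each product in both directions.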